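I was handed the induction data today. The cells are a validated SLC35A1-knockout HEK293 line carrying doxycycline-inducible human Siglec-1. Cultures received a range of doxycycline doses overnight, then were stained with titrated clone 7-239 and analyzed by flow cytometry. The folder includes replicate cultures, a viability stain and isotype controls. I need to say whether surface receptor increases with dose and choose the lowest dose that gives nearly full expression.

The main job is to plot background-subtracted 7-239 medians against dose and read them as relative surface abundance.

Is that reading safe with this clone? I would doubt it if sialylation differed between samples, as it does after neuraminidase. Sialic acids on the same cell can hide Siglec-1 from 7-239, so removing them brightens staining without adding receptor. In that case I would want 7D2, which is much less sensitive to masking.

But these cells lack SLC35A1, the transporter that brings CMP-sialic acid into the Golgi. Their surface glycans are essentially unsialylated at every dose, and doxycycline does not alter that. There is no mask to lift, so I need neither an enzyme treatment nor a second clone.

I will gate live single cells, subtract the matching control median, and confirm that the brightest samples are within the detector's linear range. Then I will plot the replicates and choose the lowest dose near the plateau that preserves viability. If staining increases, I will report more surface Siglec-1.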